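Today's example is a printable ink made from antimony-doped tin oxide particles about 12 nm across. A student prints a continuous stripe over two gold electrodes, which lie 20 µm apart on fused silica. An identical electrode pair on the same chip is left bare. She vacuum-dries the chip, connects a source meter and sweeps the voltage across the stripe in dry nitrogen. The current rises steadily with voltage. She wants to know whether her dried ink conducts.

Fit the slope, compare it with the bare pair and read the result in the ordinary way.

The particle size may remind you of a difficulty in conductive AFM. There, a tip rests on a particle with a conductive substrate directly underneath. When the gap is less than about 20 nm, leakage can make an insulator look like a conductor. Findings differ among laboratories, with much smaller limits on some instruments, so anyone using that geometry should check their own limit with insulating and conducting reference particles.

But look at where this student's electrodes are. They lie side by side on an insulator, 20 µm apart. No tip is poised nanometres above a metal surface, so a height cutoff has no meaning here, however small the particles are.

The procedure is therefore the familiar one. First, inspect the stripe under a microscope to confirm that it covers the gap and that no stray gold joins the electrodes. Second, sweep the bare pair using the same voltage range and atmosphere. This checks the background from her own chip, cables and meter. Third, sweep the printed pair in both directions, slowly enough for the current to settle, and repeat a few times. Fourth, fit a straight line near zero bias to obtain the conductance, G = dI/dV, for each pair. Finally, compare the two values. If the stripe's slope stands well above the background and the noise, she reports that the dried ink conducts under these conditions.

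As with any two-terminal measurement, that number includes the contacts to the electrodes, and here it also includes the junctions between particles. It describes the printed stripe as a whole and does not identify the charge carriers. Since her question was whether the stripe carries current, it is all she needs.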